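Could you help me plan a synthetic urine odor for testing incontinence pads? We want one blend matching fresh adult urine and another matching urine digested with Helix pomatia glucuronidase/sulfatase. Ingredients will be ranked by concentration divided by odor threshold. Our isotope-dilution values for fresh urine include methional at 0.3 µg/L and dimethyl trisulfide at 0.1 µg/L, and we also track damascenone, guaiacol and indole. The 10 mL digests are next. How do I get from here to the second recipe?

Your recipe depends most on spiking the digests correctly. Even odorants with no evident conjugation site can increase ten to thirty times. Carrying their fresh values over would underdose the blend, and spiking for those values would push the measurements off the curve.

1. Budget for rises of roughly 10 times for methional, 15 for dimethyl trisulfide, 30 for damascenone and 600 for guaiacol and indole.
2. Prepare a dedicated digest standard mixture by multiplying each fresh concentration by 10 mL and by its rise. You need about 30 ng of labeled methional and 15 ng of labeled trisulfide per digest.
3. Incubate for 15 hours at 37 °C and pH 5, then add the standards.
4. Try several donors first, because these factors have little data behind them and people differ widely. Retune toward 1:1, and repeat anything outside 1:5 to 5:1.
5. Divide the accepted concentrations by thresholds in a matching medium, rank the ingredients, and blend at the measured concentrations.

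Finally, have your panel smell the blend beside a real digest.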